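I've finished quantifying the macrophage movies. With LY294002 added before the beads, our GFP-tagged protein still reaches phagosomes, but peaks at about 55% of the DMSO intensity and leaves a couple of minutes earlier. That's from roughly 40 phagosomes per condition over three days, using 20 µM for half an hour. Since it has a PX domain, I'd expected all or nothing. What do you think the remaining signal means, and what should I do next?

My best bet is that some PI3P remains. LY294002 is a fairly weak Vps34 inhibitor, and a smaller, shorter PI3P pulse would give just this pattern, since PX binding varies with lipid density. The other good possibility is a second contact, such as a protein partner or another lipid, which the PX domain itself may bind.

1. Repeat with 1 µM VPS34-IN1 or SAR405, added 30 to 60 minutes beforehand and kept present. These spare class I PI3K, whose inhibition by LY294002 impairs uptake of large beads and may bias which phagosomes you score.

2. Coexpress a little mCherry-2xFYVE, including in an LY294002 arm. This is the quickest test: residual probe means incomplete inhibition, whereas your protein arriving without it suggests another anchor.

3. Mutate the conserved pocket arginines singly, checking each mutant's lipid binding, and image the PX domain alone. One arginine may instead support protein association, so a double mutant can overstate the lipid's role. If a mutant that has lost lipid binding still arrives while the isolated domain is fully inhibitor-sensitive, map the second contact with truncations. If recruitment needs the pocket but survives PI3P loss, test other phosphoinositides on liposomes, and compare wild type and mutants for co-immunoprecipitation with candidate phagosomal partners.

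Align traces to phagosome closure, subtract local cytoplasmic signal, and compare the three daily means, since phagosomes from one dish aren't independent. Run GFP alone through the same analysis too, because cytoplasm squeezed around a bead can make a convincing ring and inflate your 55%.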